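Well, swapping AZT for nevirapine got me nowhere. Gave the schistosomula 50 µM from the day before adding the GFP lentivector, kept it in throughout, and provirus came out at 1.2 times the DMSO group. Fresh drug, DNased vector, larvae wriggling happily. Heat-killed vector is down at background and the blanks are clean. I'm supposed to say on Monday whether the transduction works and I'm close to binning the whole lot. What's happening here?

Don't bin it. Your transduction may well be working, and the clean heated control is encouraging. I'd consider these causes in order:

1. Most likely, the drug isn't acting inside the larvae. In intact schistosomula, antiretrovirals can leave provirus signal undiminished despite integration, even nevirapine, which needs no activation. Poor uptake or export might explain it, but neither is established. An integrase inhibitor is no reliable fix, so use heated, RT-dead or integrase-dead vector as your control.

2. Particles can carry DNA made before they met the drug, protected from DNase. Heating can prevent their uptake, so that control would still look clean. Run retrotransposon-anchored PCR on your existing DNA, with two anchor sets and no-anchor controls, to look specifically for integration. Add a backbone qPCR to exclude surviving plasmid.

3. The vector may be insensitive. Check the packaging plasmid today, since nevirapine is specific to HIV-1. Test the same stocks on HEK293T cells with and without 10 µM nevirapine, reading GFP at 48 to 72 hours. Inhibition there only shows that the reagents work.

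Next time, harvest at two hours as well as at 48 to 72, so you can distinguish incoming DNA from new synthesis.

On Monday, anchored signal clearly above the heated and no-anchor controls would justify a provisional yes, whatever nevirapine does, pending junction sequencing. Without it, say that vector DNA is detectable but transduction is unconfirmed. GFP expression needs its own check.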